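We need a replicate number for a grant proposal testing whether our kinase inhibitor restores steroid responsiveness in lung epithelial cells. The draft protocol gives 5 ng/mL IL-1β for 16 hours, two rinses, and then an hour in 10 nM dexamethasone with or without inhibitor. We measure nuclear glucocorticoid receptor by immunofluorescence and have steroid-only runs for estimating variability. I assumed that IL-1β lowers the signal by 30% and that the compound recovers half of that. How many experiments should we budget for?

Change the challenge medium before calculating anything. A reduction of about 30% applies when IL-1β is present overnight and stays during the steroid hour. After your rinses, expect a signal close to that of steroid alone. There could be almost nothing to rescue, and extra replicates would not fix that. Overnight receptor loss is modest and cannot be counted on to preserve the deficit.

1. Write out the medium for both phases, adding 5 ng/mL IL-1β to the challenge in the rescue wells and their solvent controls.

2. Pilot four dexamethasone arms: no cytokine (S), pretreatment only (P), co-treatment only (C), and both (B). Rinse them identically, and include vehicle and cytokine-only wells.

3. Scale each arm as 100 × its nuclear intensity / that of S. Expect B near 70 and the others near 100. Across independent experiments, estimate (B − P) − (C − S). A negative value means more than additive inhibition.

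4. Record nuclear and cytoplasmic signals separately and measure total receptor, since your compound might affect abundance as well as transport.

5. Confirm the deficit by fractionation and immunoblotting, cytokine titration, and reversal with 1 µg/mL IL-1 receptor antagonist.

6. Size the study from the pilot. Half rescue is Δ = (100 − B)/2, or about 15 points. For 80% power at a two-sided 5% level, start with n ≈ 7.85 × (s/Δ)², where s is the standard deviation of paired inhibitor-minus-solvent differences across experiments. Include inhibitor wells in the pilot to estimate s, and refine n with a paired t calculation, since this approximation runs low for small samples.

7. Budget for several response genes. FKBP51, TTP and IRF8 induction may fall while GILZ and DUSP1 are spared.

The expected sizes have a narrow evidence base, so let your pilot override them. If you also want to claim lasting resistance, vary the delay between rinsing and challenge.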